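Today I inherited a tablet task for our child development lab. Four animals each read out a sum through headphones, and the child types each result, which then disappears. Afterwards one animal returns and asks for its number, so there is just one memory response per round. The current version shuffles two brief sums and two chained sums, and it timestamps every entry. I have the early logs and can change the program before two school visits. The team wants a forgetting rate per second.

Above all, I must make the program draw each animal's sum length independently, so that rounds contain anywhere from zero to four chained sums. That will let me separate an answer's origin from the work before and after it.

My reason is that children tend to recall multi-step answers worse, although the retention clock starts only when the result is reached. Probing one animal does not change the bookkeeping. At present, a first animal with a brief sum is followed by two chains, while one with a chained sum is followed by only one. The easier answer waits longer, so a plot of recall against seconds could look flat or even rise. The shortfall is about the chained-sum cost times the difference in the share of chained answers between delays. For the first animal, that is the whole cost, and equating answer values would leave it intact.

I will balance probes over positions and counterbalance orders over visits. A response will count as correct if it repeats what the child typed, even when the arithmetic was wrong.

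Next I will lay out accuracy by probed position, own length and number of later chains. Any delay comparison lacking a match on position and own length gets dropped, including those in the early logs.

My model will be logit(probability correct) = child intercept + categorical position + visit + b × probed sum is chained + d × seconds spent on later sums. The team's rate is d, in log odds per second.

Then I will rerun it without b. A slope that drifts toward zero or turns positive would point to masking. Running totals might compete with the final result, but that is untested, so I will check whether wrong entries hit them more often than equally close numbers.

Before pooling, I will examine d for each position and visit, since retesting can improve performance and shift order effects. I will estimate b from this task's own data, and tell the team that d includes interference as well as time.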